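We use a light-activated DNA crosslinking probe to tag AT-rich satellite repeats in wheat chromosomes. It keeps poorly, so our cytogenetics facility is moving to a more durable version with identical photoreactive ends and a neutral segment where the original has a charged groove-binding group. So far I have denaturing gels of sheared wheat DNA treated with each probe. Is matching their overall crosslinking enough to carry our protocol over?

Equal totals could come from entirely different parts of the genome. The charged group may draw the old probe into AT-rich grooves while also keeping it away from guanine. Once both influences are gone, the remaining scaffold might favor GC sites and leave your satellites almost untagged.

Build a short duplex around one satellite target, plus versions with one or two GC substitutions at its center, reacting bases and flanks. Give both probes the full set under the same buffer and illumination, dosing each below saturation on its strongest substrate. Divide each crosslinked band by the sum of the crosslinked and free-strand bands, then compare the two probes' rank orders.

Map the attachment points too, even where crosslinks are absent. Heat and piperidine cleavage will serve if your adducts are labile to them. Check intact product masses, which confirm composition but not the isomer.

Transfer the protocol only when preferred sites, rejected sites and attachment points coincide. The case for reversal comes from narrow evidence with different chemistry, so your probe may well pass.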